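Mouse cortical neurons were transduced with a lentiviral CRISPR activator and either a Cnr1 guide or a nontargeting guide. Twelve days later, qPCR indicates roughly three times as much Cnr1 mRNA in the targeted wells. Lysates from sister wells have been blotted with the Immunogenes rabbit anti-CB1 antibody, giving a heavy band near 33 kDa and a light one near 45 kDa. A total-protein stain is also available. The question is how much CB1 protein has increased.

Start from what each band contributes. Let one band supply a fraction f of the control signal and rise F-fold, while the other stays constant. Their sum then changes by

fF + (1 − f) = 1 + f(F − 1).

With this antibody, expect activation to raise the faint 45 kDa band about two- to fivefold and leave the dominant 33 kDa band essentially unchanged. If f = 0.2 and F = 3, the sum rises only 1.4-fold, and the dominant band alone suggests failure. Knockout validation cannot prevent this, because a band can require the gene without growing with extra transcription.

To recover F, keep the bands apart:

1. Designate 45 kDa as the primary readout before measuring.
2. Find each band's linear range with a lysate dilution series.
3. Normalize each band to total protein, then divide by that same band's control mean.
4. Report both ratios, labeled by apparent mass, since the bands' identities are unresolved.

Results from other labs are mixed, so check the pattern in independent cultures and confirm the increase with a second antibody.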